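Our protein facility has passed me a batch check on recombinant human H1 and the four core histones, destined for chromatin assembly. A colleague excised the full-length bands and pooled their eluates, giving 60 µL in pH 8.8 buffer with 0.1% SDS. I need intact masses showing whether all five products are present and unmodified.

My choice of precipitant could fail a good batch. If I put this alkaline pool into acetone, I risk seeing no H1 and finding +98 Da additions that I would blame on production. Their likely source is acetone reacting with itself in base and then with protein. A quick incubation on ice would not make the result trustworthy.

So I will add 20 µL of 100% (w/v) trichloroacetic acid, drop by drop. At 25%, it brings H1 down with the others in a form I can dissolve again. The mixture needs half an hour on ice and a 10-minute refrigerated spin at 10,000 × g. Cold acetone comes in only afterward, for two 500 µL rinses while the pellet is acidic. I will air-dry, add water, and evaporate under vacuum before using our basic injection buffer.

This approach has had little formal testing, so known good histones will go alongside to reveal losses or added peaks. The acid denatures proteins, so only the analytical aliquot gets it.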